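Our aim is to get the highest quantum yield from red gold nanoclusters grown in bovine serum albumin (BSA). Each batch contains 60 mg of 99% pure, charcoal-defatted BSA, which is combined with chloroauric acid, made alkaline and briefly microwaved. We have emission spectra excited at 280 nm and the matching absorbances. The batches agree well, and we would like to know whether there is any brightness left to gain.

The telling detail is "charcoal-defatted," which means the protein has lost its bound fatty acids.

An excited cluster either emits, at rate kr, or loses its energy without light, at rate knr. Thus QY = kr/(kr + knr). More rigid or less polar surroundings could lower knr, which is the likely but unproven reason that fatty acids raise the yield. Defatted albumin unfolds more readily, but this offers little compensation, since hot alkali unfolds both forms to a similar extent.

It follows that you should keep the high purity and replace the lipid. Six palmitic acid molecules per protein give roughly a 25% relative gain. That ratio is empirical, and larger doses have no established advantage.

Protein mass m corresponds to m/66,400 moles, so the palmitic acid mass is 6 × m × 256/66,400. For 60 mg, this is 1.39 mg, or 93 µL at 15 mg/mL in ethanol. Add it before or directly after synthesis.

In dilute solution, yield is proportional to integrated red emission divided by absorbance. Verify the gain by comparing that quotient with one from a same-age portion given ethanol alone.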